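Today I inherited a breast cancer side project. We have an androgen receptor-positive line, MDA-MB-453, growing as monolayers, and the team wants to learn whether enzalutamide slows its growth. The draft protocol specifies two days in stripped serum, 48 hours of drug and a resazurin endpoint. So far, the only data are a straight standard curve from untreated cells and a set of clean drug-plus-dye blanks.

Neither existing check tells me whether a treated cell reduces as much dye as an untreated one. In prostate cancer monolayers on this schedule, enzalutamide can increase fluorescence although DNA and ATP are static or slightly down. That evidence comes from a single laboratory, and I do not know whether it extends to breast cells. If it does, real inhibition could be hidden or even look like stimulation.

I will therefore make DNA the main endpoint and pilot resazurin alongside it. Every dose gets matched wells for fluorescence, DNA and ATP, plus a look at morphology. I will include vehicle in both complete and stripped serum, using the latter as the drug's reference.

After removing background and converting each readout to a fraction of vehicle, I will work out R = relative fluorescence / relative DNA. The percentage by which resazurin overestimates cell number is 100 × (R − 1). If independent runs keep R near one, the dye is usable for this drug in these cultures. If R keeps exceeding one, I will record higher reducing activity per unit DNA and answer the team's question from DNA.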